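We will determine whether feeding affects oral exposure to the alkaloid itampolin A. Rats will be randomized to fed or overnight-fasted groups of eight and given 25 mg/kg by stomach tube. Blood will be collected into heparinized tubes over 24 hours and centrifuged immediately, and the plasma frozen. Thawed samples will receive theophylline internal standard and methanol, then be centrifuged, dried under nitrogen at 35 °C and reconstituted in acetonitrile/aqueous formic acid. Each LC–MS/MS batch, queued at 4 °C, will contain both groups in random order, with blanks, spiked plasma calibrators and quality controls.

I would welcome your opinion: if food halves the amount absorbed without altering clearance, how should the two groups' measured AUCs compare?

With linear kinetics, AUC equals the amount reaching the circulation divided by clearance, so halving absorption halves the true AUC. Food may also delay the peak, but this does not alter the area provided sampling covers most of the curve.

Could degradation during thawing or in the autosampler distort the comparison? It would have to remove a different fraction of drug from the two groups. Here, both are handled identically, kept cold while queued and randomized within each batch. Breakdown at such low concentrations is normally first order, so any loss should be proportional. Even a 20% loss would turn true AUCs of 100 and 50 into 80 and 40, leaving the ratio intact. Losses during workup are also shared by the calibrators, and drift along the queue would show in the quality controls.

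The design is sound, and I would compare log-transformed AUCs and report the geometric mean ratio with its confidence interval. The fed group's measured AUC should be about half the fasted group's, allowing for variation between rats.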